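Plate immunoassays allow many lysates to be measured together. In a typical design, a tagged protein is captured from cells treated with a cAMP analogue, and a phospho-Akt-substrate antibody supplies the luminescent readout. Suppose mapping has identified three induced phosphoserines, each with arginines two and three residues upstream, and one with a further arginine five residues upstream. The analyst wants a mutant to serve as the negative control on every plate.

Build the triple mutant as the likely control. Changing only the full Akt consensus site will probably leave an inducible signal, because the detection antibody can also bind PKA-type sites lacking the −5 arginine. A well, like a blot band, pools signal from every recognized site.

Test wild type, single mutants and combinations in treated and untreated cells. Divide luminescence by total captured protein, measured in parallel wells, and subtract the untreated value. Adopt a mutant only when this increase reaches background, since motif fit cannot predict what each substitution removes.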